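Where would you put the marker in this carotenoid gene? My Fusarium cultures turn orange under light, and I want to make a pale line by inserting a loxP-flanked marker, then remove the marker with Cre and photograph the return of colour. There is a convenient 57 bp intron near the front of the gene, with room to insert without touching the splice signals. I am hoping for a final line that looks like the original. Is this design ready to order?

Put the marker just upstream of the start codon instead, taking 7 bp as your starting distance. The full cassette switches a Fusarium pigment gene off from either position, so the intron gains you nothing at that stage.

The difference appears after excision, when one 34 bp loxP site stays behind. In a short intron, that scar can substantially impair gene function even with the donor, branch point and acceptor preserved. Just upstream of the start codon, it allows much better recovery. This is known for a red pigment gene, so for your orange one, treat a scar as a possible partial loss of function until you have seen the colour.

Results also differ between labs. Once PCR confirms excision, grow equal plugs of the excisants, the pale parent and the wild type under the same light. Note when orange first appears as well as how deep it gets. Order the upstream construct and expect colour to largely return. If it is late or weak, move to another site or a scarless replacement.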